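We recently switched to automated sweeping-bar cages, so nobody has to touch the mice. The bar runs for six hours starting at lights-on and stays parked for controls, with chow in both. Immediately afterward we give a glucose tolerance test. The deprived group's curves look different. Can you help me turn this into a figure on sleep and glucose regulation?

That figure could credit sleep with a feeding effect. Deprived mice may double their intake, or eat normally and lose roughly 5% of their weight. Evidence is mixed and may not transfer to bars, so test your cages.

First measure food eaten and weight change against two baseline days at the same hour. If consumption climbs, repeat with matched portions or both groups unfed. Extra eating doesn't rule out a deficit, so keep weighing. If weight declines, go beyond pair-feeding: include sleepers fasted to a comparable loss, or supplement during deprivation with diet-matched controls.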